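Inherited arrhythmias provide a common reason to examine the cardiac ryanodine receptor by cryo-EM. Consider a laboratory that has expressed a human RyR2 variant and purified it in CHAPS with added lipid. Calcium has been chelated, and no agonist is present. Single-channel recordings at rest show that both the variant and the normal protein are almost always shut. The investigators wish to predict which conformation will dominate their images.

Resting recordings are a poor guide, because the preparation can itself promote opening. A sensitized skeletal receptor can be mostly open in CHAPS while wild type remains closed. Compare the proteins under mild stimulation instead, starting with 2 mM ATP at 40 nM free calcium. If the variant is far more active, allow for an open majority. Interpret its class fractions only against wild type with identical detergent, buffer, support and processing, and never as physiological open probabilities. Evidence is limited, so RyR2 controls must establish the direction of the bias.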